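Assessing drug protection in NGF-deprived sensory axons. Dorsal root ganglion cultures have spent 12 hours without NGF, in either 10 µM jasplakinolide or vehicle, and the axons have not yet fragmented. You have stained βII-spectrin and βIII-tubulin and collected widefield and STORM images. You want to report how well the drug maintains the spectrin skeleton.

Score coverage and periodicity separately. Withdrawal disorders spectrin without reducing coverage, whereas this dose keeps most regions periodic but empties some stretches, so scoring only stained regions overstates protection.

Choose axons by tubulin alone. Stay distal, because limited evidence suggests that even healthy proximal axons look poorly periodic, which your controls can confirm. Report the fraction of tubulin centerline length carrying spectrin alongside the autocorrelation amplitude (190 nm peak minus 95 nm trough), stating how you treated empty segments. The gaps are known from one culture system, so gauge them with a drug-plus-NGF control.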